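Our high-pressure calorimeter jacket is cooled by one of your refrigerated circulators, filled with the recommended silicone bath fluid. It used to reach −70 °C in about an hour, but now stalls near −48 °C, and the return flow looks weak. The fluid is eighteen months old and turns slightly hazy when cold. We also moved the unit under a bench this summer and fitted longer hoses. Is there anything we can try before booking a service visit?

Yes, start by replacing the fluid, because the haze and weak flow point to absorbed moisture. Cold baths collect water from the air, and the resulting ice coats the evaporator and restricts the pump and hoses. Poor ventilation and the longer hoses may each be costing you a few more degrees.

Let the unit reach room temperature so the ice melts, switch off, and drain the bath, hoses and jacket, including the low points. Droplets or a separate layer in a jar of the old fluid confirm water. Clear any strainer, dry the circuit with a gentle flow of nitrogen, and refill with the same low-temperature grade. Bleed out the air, keep the lid closed, and recheck the level when cold, since the fluid contracts.

While it is off, pull the unit out from under the bench and vacuum the condenser. Recirculated exhaust air sharply reduces cooling at the bottom of the range. Leave the clearance given in the manual, or about 50 cm for this test, and aim for intake air below 25 °C.

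Then check the hoses for kinks and narrow fittings. Keep them as short as practical, at least as wide as the originals, and fully covered in closed-cell insulation, because cold fluid is much harder to pump and extra length gains heat.

To separate the causes, time a cooldown in the open with a short insulated loop from outlet to return. If it reaches −70 °C in about an hour, the circulator is healthy and any remaining problem is in the hoses or jacket. You can try this while waiting for new fluid. Flow that recovers after thawing and fades as the haze returns suggests ice.

Book a visit if it still stalls with fresh fluid, clear airflow and the short loop, or sooner if a compressor keeps cutting out or the fan does not turn. Send us the serial number, room temperature and cooldown log so we can prepare.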